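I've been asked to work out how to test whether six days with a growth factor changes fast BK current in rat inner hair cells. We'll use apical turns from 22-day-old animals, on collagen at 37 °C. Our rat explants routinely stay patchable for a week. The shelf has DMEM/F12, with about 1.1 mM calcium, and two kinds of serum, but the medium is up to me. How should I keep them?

Survival is the obvious worry, but six days is within what our explants manage.

What bothers me more is that I'm moving a mature cell out of its usual fluid for days and expecting it to stay mature. If a cell needs continuous input to maintain its adult properties, surroundings that cut the input can send it backwards while it still looks healthy.

Here the input is the depolarising current through transducer channels open at rest. Hair bundles normally sit in endolymph, which has very little calcium, and millimolar calcium closes most of those channels. My controls might lose the very current I'm measuring, and I could report that the factor does nothing when it had nothing left to act on.

For rats this is only a suspicion. Post-hearing gerbil cells, though, stay recordable for at least eight days in ordinary medium while losing fast BK by about day 5 and regaining the immature inward rectifier, about 100 pA by day 8. Endolymph-like calcium preserves more of their BK.

So I'll pilot ordinary medium against medium buffered to about 40 µM free calcium, starting from roughly 2.2 mM HEDTA and checking the concentration. I'll measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV, in acute tissue and on day 6. If rats behave like gerbils, the buffered cultures should retain more, and I'll use that medium for both treated and untreated explants.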